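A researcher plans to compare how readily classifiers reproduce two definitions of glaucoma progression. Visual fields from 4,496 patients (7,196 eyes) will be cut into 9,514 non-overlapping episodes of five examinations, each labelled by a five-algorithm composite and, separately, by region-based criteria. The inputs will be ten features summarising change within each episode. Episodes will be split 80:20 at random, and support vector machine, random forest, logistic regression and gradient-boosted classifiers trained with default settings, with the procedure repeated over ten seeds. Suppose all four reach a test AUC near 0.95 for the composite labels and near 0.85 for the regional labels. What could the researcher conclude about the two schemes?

Let's put the counts up first. We have about 2.1 episodes per patient and 1.3 per eye, so a random split will leave many test episodes with a relative in training, often from the fellow eye. Could that manufacture the gap? The classifiers would need to recognise patients and exploit that much more for one label than for the other. But the episodes share no examinations, the ten features describe change, and each label is calculated from its own episode, so patient identity offers little extra information. Logistic regression, with about eleven coefficients fitted to 7,600 episodes, can hardly memorise individuals, yet it shows the same gap. Both labels also face the same overlap. As a rough estimate, we might expect inflation of 0.01 or less, against a difference of 0.10. A split grouped by patient would be tidier, but is unlikely to change the ranking.

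Now let's draw arrows from the visual fields to both the features and the labels. Because they share a source, a high AUC means that the summaries retain what the labelling rule uses. If they are mostly global measures of change, they may resemble the composite's ingredients while losing the spatial detail that regional criteria need. That could account for much of the gap, but it would be an explanation of the difference in reproducibility that the researcher set out to measure. It would only mislead if we treated AUC as clinical accuracy.

So the researcher can conclude that, from these ten features, standard classifiers reproduce the composite labels more readily than the regional ones, consistently across four model types. Patient overlap is very unlikely to explain that. The result doesn't establish which scheme better detects true progression, which would need an independent reference such as later confirmed field loss or structural change.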